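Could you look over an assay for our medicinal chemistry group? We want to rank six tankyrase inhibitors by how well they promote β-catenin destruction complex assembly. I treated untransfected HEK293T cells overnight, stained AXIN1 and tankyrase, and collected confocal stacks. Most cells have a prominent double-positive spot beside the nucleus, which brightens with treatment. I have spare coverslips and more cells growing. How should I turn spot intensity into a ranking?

The standard readout sums double-positive intensity, but yours may mostly measure a viral protein aggregate. HEK293T cells make adenoviral E1B-55k, which collects endogenous AXIN1, APC, DVL2 and tankyrase, typically into one perinuclear body of 1–4 µm. No transfection is needed, and tankyrase inhibition brightens it. Whether it degrades β-catenin is unknown.

Labs differ in how clearly they see these bodies, and location proves nothing, so test yours before ranking anything.

1. Add an E1B-55k stain to vehicle and treated coverslips, setting its threshold on cells lacking the protein.
2. Segment that channel in 3D and fill holes, because E1B-55k surrounds the core. Allow a margin for resolution and registration error. Inspect the masks, since this rule has not been benchmarked.
3. For at least 100 cells per condition, report E1B-associated objects, remaining foci and diffuse signal separately. Exclude aggregates before thresholding the foci.
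4. Repeat with two independent E1B-55k siRNAs and a control, immunoblotting at about 72 hours. Mask any residual rods too.
5. Confirm the ranking in a WNT-competent line without E1B-55k, since masking cannot release trapped protein.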